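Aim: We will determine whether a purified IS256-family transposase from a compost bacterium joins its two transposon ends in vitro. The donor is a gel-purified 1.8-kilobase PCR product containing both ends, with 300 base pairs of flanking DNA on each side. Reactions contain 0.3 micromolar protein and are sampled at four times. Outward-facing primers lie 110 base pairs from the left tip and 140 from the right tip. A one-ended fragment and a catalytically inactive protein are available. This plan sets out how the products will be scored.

End-joining assays can give a false negative when the donor is a supercoiled plasmid, because supercoiling may suppress Figure-eight formation even for an enzyme that integrates well into supercoiled targets. Our donor is a PCR product, so it is already linear and holds no supercoils. We will use it as prepared, with no digest or added topology comparison, and score the assay in the usual way.

1. We will run the complete reaction beside the one-ended fragment, the inactive protein and a no-protein control, using equal molar amounts of DNA.
2. We will stop samples at each of the four times and amplify equal portions with the outward-facing primers. PCR is needed because joining may be too inefficient to see directly.
3. We will calculate the expected length as 110 + 140 + spacer. A spacer of about 6–8 base pairs would give 256–258 base pairs, although this enzyme's spacer may differ.
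4. We will call a band a candidate if it is near that size and requires both active protein and two ends. A matching band in a control will be investigated as contamination or a PCR artifact.
5. We will clone the candidate and sequence a few dozen colonies, allowing for a majority that may not be junctions. A true junction must contain both tips separated by a short spacer.
6. We will match each spacer to the donor flanks and record the end whose flank supplied it as the attacked end. Both orientations will be accepted.
7. If no junction appears, we will test the protein by integrating precleaved end oligonucleotides, containing the full subterminal binding site, into a supercoiled target.

Sequence-confirmed junctions with clean controls will establish end joining in vitro. Their absence will be reported as no detectable joining under these conditions. Endpoint band intensity will not be used to estimate a rate.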